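A pharmacologist who finds no drug beneath a piece of skin will naturally assume that the drug can't cross. But hydrogel microneedles, fed with liquid and held down by a loose weight, can lift out. Away from the skin's water, they never swell and deliver nothing. What's general here is that contact made during setup needn't survive the addition of liquid. Let's take that into the culture room.

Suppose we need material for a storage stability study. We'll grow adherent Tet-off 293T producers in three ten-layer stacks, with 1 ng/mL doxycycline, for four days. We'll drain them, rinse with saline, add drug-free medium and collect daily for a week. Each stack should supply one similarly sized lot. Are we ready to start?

Ask what has to stay in place while liquid sweeps over it. If its hold is weak, it may shift, and everything collected afterwards reflects the shift. For needles in skin, read cells on plastic. For the drug solution, read our saline. Rinsed stacks tend to deliver less over the week, and to differ more, probably because the cells are loosened. We could run short of material and decide that our producers are erratic. The effect may differ between lines, so I can't tell you how short.

We aren't quite ready, then. You can clamp needles down, but with cells you remove the needless disturbance. Cross out the rinse. At 1 ng/mL, changing the medium is sufficient to start production. Drain gently and, without delay, run in 1,000–1,500 mL of warm, doxycycline-free complete medium, slowly. Tomorrow, throw that away and refeed. At 48 hours, take the first of your daily harvests.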